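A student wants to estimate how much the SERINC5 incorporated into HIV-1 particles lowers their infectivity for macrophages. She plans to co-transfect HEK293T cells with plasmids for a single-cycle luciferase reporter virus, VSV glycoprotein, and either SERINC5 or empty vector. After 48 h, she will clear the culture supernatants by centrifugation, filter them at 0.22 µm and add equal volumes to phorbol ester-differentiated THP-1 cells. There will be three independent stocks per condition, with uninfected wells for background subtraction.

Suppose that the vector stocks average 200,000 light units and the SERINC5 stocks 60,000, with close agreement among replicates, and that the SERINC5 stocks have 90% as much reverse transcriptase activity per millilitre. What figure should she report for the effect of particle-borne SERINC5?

I start with what makes the light. It should come from luciferase expressed after the virus has entered, reverse transcribed and integrated. The SERINC5 stocks give 60,000/200,000, or 30%, of the control signal from 90% as much reverse transcriptase activity. Per unit of virus, that is 0.30/0.90, or about 33%.

Could I see that if SERINC5 in the particles did nothing? A 0.22 µm filter passes small vesicles and soluble factors, and macrophages can respond to both. However, both stocks come from the same cells, with the same viral plasmids, VSV glycoprotein and medium, and are added in equal volumes. Ordinary carry-over is therefore shared. To explain the result, SERINC5 expression would have to generate an additional inhibitor strong enough to remove two thirds of the signal. SERINC5-bearing vesicles are possible, but nearly normal virus output argues against badly stressed producers, and a membrane protein already incorporated into the infecting particle is the more direct explanation. Adding supernatant from SERINC5-expressing cells making VSV glycoprotein but no virus to the vector stock would test this, and I would expect little change.

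Luciferase protein carried over from the producers could also give light without infection, which uninfected wells would not reveal. Similar carry-over in both stocks would hide some restriction rather than create it. Even 10,000 units in each would move the estimate only from about 3.0-fold to 3.4-fold, and routine medium changes should keep it small. A well containing a reverse transcriptase inhibitor would measure it.

Taking the readings as background-subtracted, I would have her report an approximately threefold reduction in infectivity per unit of reverse transcriptase activity. That is about 33% of control, or 67% inhibition, for these VSV-G-coated particles in differentiated THP-1 cells.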